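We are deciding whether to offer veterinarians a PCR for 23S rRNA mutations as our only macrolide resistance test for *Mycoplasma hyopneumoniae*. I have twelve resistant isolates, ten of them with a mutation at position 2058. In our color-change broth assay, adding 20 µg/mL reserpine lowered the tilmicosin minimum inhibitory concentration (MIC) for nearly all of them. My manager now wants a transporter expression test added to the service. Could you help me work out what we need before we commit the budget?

Taking those drops at face value could commit you to a test for efflux that most of your isolates may not have. Although 20 µg/mL is used with *M. hominis*, it restricts *M. hyopneumoniae* growth directly. Less growth means less acid, which can pull the apparent MIC down whatever the resistance mechanism. There is no known factor for correcting this, so base the purchase on fresh plates.

1. Plan around 5 µg/mL. This can leave multiplication unaffected while still revealing decreases of two orders of magnitude or more. Simply dropping to 10 is not a safe shortcut.
2. Verify it in your medium, as the dose has little backing beyond one laboratory lineage. Grow roughly 10⁶ CFU/mL without antibiotic at 0, 5, 10 and 20 µg/mL, equalizing solvent. At about two days, select the highest level that changes color when the control does. Reject any delay, and try lower levels if 5 fails.
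3. Follow a susceptible strain and representative resistant isolates by daily counts on drug-free agar for four days. Treated and untreated curves should coincide.
4. Repeat the MICs, concurrently at 5 µg/mL if the budget date is close. Make a hundredfold dilution of 1 mg/mL DMSO stock in medium and let it supply half of each 200 µL well. Give every isolate a reserpine-only control and a 0.5% DMSO control.
5. Calculate MIC without inhibitor divided by MIC with inhibitor. Treat a repeatable fourfold or larger fall as suggestive.
6. Read those ratios against full domain V sequences. Your 2058 mutants may move two- to fourfold, or not at all, while remaining highly resistant. The PCR would flag them anyway.

The other two isolates matter most. If they lack target mutations and become nearly susceptible while their reserpine controls grow normally, efflux is a plausible explanation. Whatever their shifts, resistance that the PCR misses is a reason to keep culture MICs available. I would defer the expression test. Reserpine cannot tell you which pump to measure, a negative result may reflect incomplete blockade, and raised ABC or MATE transcripts would only be correlative.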